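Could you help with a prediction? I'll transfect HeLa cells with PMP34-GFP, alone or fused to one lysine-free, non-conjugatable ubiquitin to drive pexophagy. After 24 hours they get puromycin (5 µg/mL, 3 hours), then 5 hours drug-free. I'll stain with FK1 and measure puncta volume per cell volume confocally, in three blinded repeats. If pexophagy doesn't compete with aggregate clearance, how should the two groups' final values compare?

The main thing to settle is whether your pexophagy trigger would itself show up as aggregates. You are coating peroxisomes with ubiquitin and then measuring ubiquitin-positive puncta, so an antibody that recognised monoubiquitin could raise the signal without any change in clearance. FK1, however, is selective for polyubiquitinated conjugates. Your ubiquitin has no lysines on which to build ordinary chains and cannot be attached to other proteins, so the fusion should be essentially invisible to it.

Endogenous ubiquitin could still form chains on other lysines in the fusion or on neighbouring peroxisomal proteins. To distort the comparison, that staining would have to pass your puncta threshold and rival the volume of the remaining puromycin-induced bodies. I'd expect it to be minor beside those bright structures, and you can check directly by looking for FK1 on GFP-positive peroxisomes in cells given no puromycin.

The other consideration is whether both groups begin the chase with the same load, since the final value reflects formation as well as removal. Both express the same membrane protein and receive the same puromycin pulse, and the fused ubiquitin does not enter the free pool, so there is little reason for a large difference in production. A coverslip fixed at the end of the pulse would confirm this and show that appreciable clearance occurs over the five hours.

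If pexophagy doesn't compete with aggregate clearance, the two groups should finish with about the same FK1 puncta volume per cell volume, giving a ratio near 1 among GFP-positive cells of comparable expression. Both should have fallen similarly from their post-puromycin peak. A reproducibly higher value with the ubiquitin fusion, from a similar starting load, would support competition.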